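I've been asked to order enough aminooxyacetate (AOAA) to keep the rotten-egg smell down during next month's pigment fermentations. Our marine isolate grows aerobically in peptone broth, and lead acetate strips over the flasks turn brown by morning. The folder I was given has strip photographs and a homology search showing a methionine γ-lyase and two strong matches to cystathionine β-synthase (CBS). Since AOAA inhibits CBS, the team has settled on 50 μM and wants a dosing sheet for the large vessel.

Those strips record sulfide made minus sulfide consumed. Bacterial CBS matches are often CysK and CysM, cysteine synthases that consume sulfide using pyridoxal phosphate, the cofactor AOAA attacks. If the γ-lyase keeps working, dosing could worsen the smell, even at 50 μM in rich broth. Before ordering, I'll check both annotated reactions. If they are cysteine synthases, I expect more H₂S. That expectation rests on one species and an inferred mechanism, so I'll compare treated and untreated flasks by methylene blue, normalized to cell density. A rise cancels the order.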